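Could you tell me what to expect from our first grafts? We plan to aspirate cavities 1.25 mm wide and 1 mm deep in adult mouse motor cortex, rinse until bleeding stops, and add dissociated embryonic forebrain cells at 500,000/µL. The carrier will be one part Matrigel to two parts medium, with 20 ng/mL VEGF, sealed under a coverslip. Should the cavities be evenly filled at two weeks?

I paused at your carrier, because it uses a generous amount of the ingredient that builds the structure, with no smaller amount alongside. Many assembly steps improve with input only up to a point, and then decline. The mouth bacterium Porphyromonas gingivalis is an example: seeded heavily on plastic, it can leave less attached film than when seeded sparsely, for reasons nobody knows.

Your input is Matrigel, and your product is continuous tissue. At 1:2 you may get grafts of erratic size with gaps against the host, and be tempted to blame your surgery. Possibly the walls and packed cells already give enough support, and softer matrix lets cells spread.

Extra Matrigel is no safety margin here, so start with one part to four parts cold medium. That is roughly 2 mg/mL protein, below the usual 3–4 for a firm gel, yet it sets in these cavities if you allow 10–30 minutes before sealing. Results differ between labs, so pilot 1:3, 1:4 and 1:5 with your lot, and compare graft area, variability and border gaps at two weeks.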